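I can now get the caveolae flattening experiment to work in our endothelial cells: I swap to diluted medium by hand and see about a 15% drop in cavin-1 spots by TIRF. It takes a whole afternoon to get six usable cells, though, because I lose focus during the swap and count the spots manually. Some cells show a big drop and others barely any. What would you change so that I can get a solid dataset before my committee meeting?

I'd fix the medium swap first, because keeping focus lets you record several fields per run. Grow the cells in a glass-bottomed channel slide and exchange medium with a syringe pump, with the tubing taped to the stage and hardware autofocus on if you have it. Keep shear below about 1 dyn/cm², since endothelial cells respond to flow, and match solution temperatures to limit drift. Without a pump, clamp the dish and add prewarmed water or diluted medium through fixed tubing, removing nothing.

Mark five to ten positions and image every 30 seconds, for 3 minutes before and 10 minutes after the swap, then return to normal medium to check recovery. Keep your current dilution, laser power and TIRF angle. Include an isotonic swap each day, because bleaching and drift can both mimic a 15% drop.

Automate counting with TrackMate or Find Maxima in Fiji. Check the settings against your hand-counted cells, then lock them and run everything in a batch. Report spots per area within the footprint that stays attached, normalised to each cell's baseline.

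Your average drop is plausible, and some spread is normal. Focus error is the likeliest source of extra scatter, followed by uneven mixing and differences in cavin-1 expression or confluence. In your existing movies, check whether the big responders also blur or lose their diffuse background, which would suggest drift or lifting. Then plot the drop against starting brightness, and if expression matters, use dim to moderate cells. Set exclusion rules beforehand and keep the nonresponders.

For the committee, aim for 20 to 30 cells per condition across at least three independent days, showing every cell but doing statistics on the daily means. If the live setup isn't working within a week, fix parallel dishes before and 5 minutes after dilution, matching the fixative buffer to each condition. You lose the pairing but can image hundreds of cells.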